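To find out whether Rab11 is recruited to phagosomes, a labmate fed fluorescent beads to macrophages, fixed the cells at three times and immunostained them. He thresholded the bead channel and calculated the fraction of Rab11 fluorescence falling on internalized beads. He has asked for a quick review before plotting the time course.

Counting fluorescence on the beads is standard, but it misses Rab11 vesicles parked beside a phagosome. Normalizing to a surrounding annulus could even make their arrival look like loss. He should draw intensity profiles across beads at each time. If Rab11 peaks lie outside them, he should measure puncta-to-bead-edge distances at all times and compare these with distances for puncta randomly repositioned in the same cytoplasmic region. Shorter distances would show nearby accumulation, though not fusion. A flat overlap curve alone cannot rule out recruitment.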